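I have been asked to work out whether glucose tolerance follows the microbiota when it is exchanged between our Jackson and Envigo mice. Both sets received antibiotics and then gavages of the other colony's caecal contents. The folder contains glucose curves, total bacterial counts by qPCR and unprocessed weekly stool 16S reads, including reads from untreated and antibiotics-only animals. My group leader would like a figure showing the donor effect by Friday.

These data arise from a contest between incoming bacteria and residents that survived the antibiotics. Either can refill the gut within days, so my qPCR totals cannot tell me which won. Gavage can also take in one direction and fail in the other. If native bacteria returned in one arm, unchanged glucose tolerance there would say nothing about the donor's microbes.

I therefore need to check each arm before plotting anything. Using untreated mice, I will score every variant as its log2 donor-to-recipient abundance fold change plus its log2 prevalence ratio. With adjusted P below 0.05, scores above 4 identify donor markers and those below −4 identify native ones. I want to see near-donor counts of the former and few of the latter on the glucose test date, unlike in antibiotics-only animals.

Early curves deserve particular doubt, since caecal or faecal gavage needs around a week. Pairing depleted Jackson females with live Taconic donors cuts that to about a day, but I cannot assume co-housing would overcome resistance in Envigo recipients. Before any repeat, I will pilot both directions for four weeks.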